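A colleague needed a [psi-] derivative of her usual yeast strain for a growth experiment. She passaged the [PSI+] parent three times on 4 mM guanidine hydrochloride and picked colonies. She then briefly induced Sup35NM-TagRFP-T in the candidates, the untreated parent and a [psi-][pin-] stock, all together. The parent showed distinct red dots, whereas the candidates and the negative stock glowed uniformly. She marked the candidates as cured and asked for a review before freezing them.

Her interpretation is sound. Uniform red fluorescence is misleading when the tag on Sup35NM is mCherry, because that fusion usually looks diffuse even in [PSI+] cells. The likely reason is that its breakdown products stay soluble and keep fluorescing.

She used TagRFP-T, which does reveal existing aggregates. This fusion is also degraded, but its fragments appear to be dark, so they do not obscure the dots. Her untreated parent supplies the check that matters most: the same construct, under the same induction, displayed the very prion variant she was trying to remove. The candidates instead matched the negative stock.

She can therefore score them as [psi-] and carry on. Her record should give the fraction of cells with dots for each candidate and both controls, with any rings or rods listed apart. The usual independent confirmation of a new stock, such as checking for loss of SDS-resistant Sup35 by semi-denaturing agarose electrophoresis, completes the job. She has no reason to change reporters or repeat the imaging in green.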